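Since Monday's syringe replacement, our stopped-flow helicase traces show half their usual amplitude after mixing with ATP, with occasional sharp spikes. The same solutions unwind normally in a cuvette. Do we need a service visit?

Probably not. Spikes just after a syringe change strongly suggest air, either trapped or drawn through a loose connection. A leak or incorrect syringe size could also explain the lost amplitude. Check in this order:

1. Purge the air. Reseat the syringe as the manual directs, work degassed buffer back and forth between the loading and drive syringes, then flush the cell. Buffer-only shots should be flat. Bring solutions to the run temperature first, since cold liquid releases gas as it warms.

2. Look for leaks. Check the connection, valve and plunger with dry tissue after several shots. Wetness, or bubbles returning on each refill, indicates a poor seal.

3. Verify the mixing ratio. Confirm that the new syringe matches the old size, then shoot fluorescent dye against buffer and swap sides. With equal syringes, both signals should match a hand-mixed 1:1 dilution loaded on both sides.

4. Check the shot volume. Too small a push leaves reacted mixture in the cell and reduces the amplitude. Restore the previous setting and discard the first three or four shots.

Then repeat a familiar helicase reaction at your usual detector voltage. If it still fails, try a spare syringe. Book service if leakage persists after reseating or the dye test still fails with the spare.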